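Dye-filled structures in immobilized Tetrahymena

Live Tetrahymena immobilized in polymer under a coverslip can develop apparent multivesicular phagosomes that accumulate the endocytic tracer FM4-64. Imaging every stationary cell therefore risks counting these structures as endosomes. Affected cells become more common with time under the coverslip and are particularly evident in polyethylene oxide (PEO), although the evidence is limited and qualitative.

The structures may be a stress response, or may form through ordinary feeding on polymer and labeled membrane. Either way, any bright compartment created by sample preparation can distort intensity-based colocalization. It lowers the share of dye overlapping a tagged protein if it lacks that protein, and can raise the share if it carries it.

This behavior is known in cadmium-induced Tetrahymena thermophila expressing GFP-Rabs in dilute medium. It shouldn't be assumed for other species or for open or perfused chambers. With any similarly mounted ciliate, however, inspect the dye channel, image early and record slide age, since these precautions cost little.

A workable preparation is to label with 5 µM FM4-64 for 5 minutes, pellet, and resuspend in about 40 µl of the supernatant. Mix 1:1 with either 6% PEO (about 900 kDa) or 6–10% poly(ethylene glycol)-polyalanine (2000–1500) diblock copolymer, each made in 0.2% yeast extract with 0.003% iron EDTA. Do not assume that the copolymer prevents the structures.

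Before excluding cells, mount half of a labeled culture and leave half swimming. At about 10, 30 and 60 minutes, and at your longest imaging time, score 30–50 cells each on the aging slide and a fresh mount. If the structures are equally common in both, examine unlabeled, uninduced and polymer-free cells before calling them an artifact.

If they increase only on the aging slide, first try replacing slides before affected cells become common. Imaging and quantifying only cells with few or no such structures is also workable, but it isn't established that this improves accuracy, and it could discard real biology. Set the exclusion rule beforehand, hide the protein channel while selecting, and record rejections. Compare overlap with and without affected cells to see whether exclusion matters.

Ordinary sampling is right for cells fixed directly from culture. Normal food vacuoles and posterior clumps of endosomes are no reason to reject a cell. When phagosome remodeling or stress is the subject, count affected cells against matched controls.

For live endosome measurements, sample normally if the structures stay rare. If they build up with mounting, try replacing slides sooner, and fall back on selecting cells with few or none.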